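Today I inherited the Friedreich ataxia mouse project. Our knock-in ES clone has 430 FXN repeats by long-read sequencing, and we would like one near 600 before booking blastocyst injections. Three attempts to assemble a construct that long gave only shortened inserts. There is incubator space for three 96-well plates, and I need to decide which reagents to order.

My first thought was D10A, to protect the tract. However, nicking's success at C9orf72 does not seem to carry over to FXN, and cutting usually leaves this tract's length intact. So I am ordering wild-type Cas9 protein and a single guide that cuts roughly 15 bp away, to electroporate as a complex. About three clones per hundred may gain 100–240 repeats, which justifies filling all three plates. PCR will find candidates, and long reads will verify them. That yield is uncertain and other labs report mixed outcomes, so I will measure mine against untreated subclones before booking injections.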